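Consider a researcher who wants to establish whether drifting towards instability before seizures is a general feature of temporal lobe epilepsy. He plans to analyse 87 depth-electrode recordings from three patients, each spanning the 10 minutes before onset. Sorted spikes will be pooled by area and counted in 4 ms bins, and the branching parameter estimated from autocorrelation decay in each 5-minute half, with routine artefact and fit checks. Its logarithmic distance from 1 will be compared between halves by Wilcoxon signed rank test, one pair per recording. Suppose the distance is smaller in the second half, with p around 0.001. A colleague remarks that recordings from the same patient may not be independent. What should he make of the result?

Pairing the halves removes each recording's baseline, but the Wilcoxon test still treats the 87 changes as independent. Recordings from one patient share a focus, electrodes and medication, and any taken from different areas before the same seizure also share that event. One patient with a consistent drift and many recordings could produce p near 0.001 while the other two show nothing.

For a claim about temporal lobe epilepsy in general, the sample size is three. Even if all three shifted the same way, a signed rank test on patient summaries could give no less than 0.25, two-sided. A mixed model would respect the grouping, but would estimate variation between patients poorly from so few.

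The colleague is right, and the problem changes the conclusion. The researcher should show the change for each patient, with recordings grouped by seizure, and report a preliminary drift towards instability in these recordings. Establishing a general feature will take more patients.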